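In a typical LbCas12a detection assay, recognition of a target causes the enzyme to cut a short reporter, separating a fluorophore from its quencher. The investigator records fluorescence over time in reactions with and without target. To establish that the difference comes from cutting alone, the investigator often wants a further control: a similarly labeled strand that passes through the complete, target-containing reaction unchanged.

General nuclease resistance is a poor guide to choosing this strand. Reporters bearing 2′-O-methyl or phosphorothioate throughout remain substrates for activated LbCas12a, and their rising signal is easily misread as background or contamination. Complete protection calls for locked nucleic acid (LNA) in every position. Mixed LNA and DNA strands are cleaved more slowly or at preferred sites.

This guidance rests on few oligonucleotides, and laboratories have not all agreed. Validate each control, particularly with other enzymes, longer strands or crude extracts.

Prepare 50 nM Cas12a and 50 nM guide at 37 °C, with and without 20 nM target. Monitor candidate and DNA reporters separately at 200 nM beyond the assay's duration. The cleaved fraction is (F − F0)/(Fmax − F0), where F and F0 are the reporter's signals with and without target, and Fmax comes from equimolar, fully digested DNA carrying the same labels. An acceptable candidate stays within noise of zero as DNA rises.

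For confirmation, sample a 500 nM reporter reaction over time, heating aliquots at 65 °C for 10 minutes. A 20 percent polyacrylamide, 8 M urea gel should show persistent full-length material and no smaller products.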